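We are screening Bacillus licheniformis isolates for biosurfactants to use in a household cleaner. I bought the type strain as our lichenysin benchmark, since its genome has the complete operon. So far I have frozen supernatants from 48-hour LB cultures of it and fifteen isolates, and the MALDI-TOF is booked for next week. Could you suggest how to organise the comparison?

Get a benchmark whose lichenysin production has been chemically confirmed. The type strain can lack detectable lichenysin despite its operon, which could make a working screen look broken. Treat it as a sixteenth test strain.

Your frozen supernatants are also too narrow a sample. Related lipopeptides, the pumilacidins, sit mostly on cells, while culture fluid often shows bacillibactin at m/z 883.4, which says nothing about surfactant production.

1. Regrow everything, including the new benchmark, on LB, tryptic soy and glucose–glutamate media, with harvests spanning 8–72 hours.
2. Prepare surface extracts in 50% acetonitrile with 0.1% trifluoroacetic acid, and spot supernatants separately.
3. Acquire m/z 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid.
4. Accept lichenysin only where masses, adducts and fragments match the producer and the blanks are clear.

The type strain may still show lichenicidins near 3021 and 3250, especially in surface extracts from tryptic soy agar at 12–30 hours. Score a consistently lichenysin-negative strain as undetected under your conditions once the benchmark and its own protein fingerprint both pass.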